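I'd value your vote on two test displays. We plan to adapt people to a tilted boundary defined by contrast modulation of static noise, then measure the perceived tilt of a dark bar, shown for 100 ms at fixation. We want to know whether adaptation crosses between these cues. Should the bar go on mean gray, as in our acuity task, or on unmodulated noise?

One option alters the setting along with the cue under study. When adaptor and test have different settings, aftereffects can shrink despite equal mean luminance, possibly because adaptation is context-specific. With line-induced illusory contours, a gray test field can hide transfer almost entirely.

Your noise carrier is such a setting. I suspect that removing it would understate transfer and make the cues look more independent than they are, although that needs checking for your boundary.

Choose the noise, so that the test background resembles the adaptor's. Generate fresh samples with the same grain, mean luminance, average contrast and aperture, leaving no boundary. Keep gray as a comparison, counterbalance the blocks, and subtract a separate unadapted baseline for each. If matching matters, the shift should be larger on noise. Compare psychometric slopes too, in case noise simply makes the bar harder to judge.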